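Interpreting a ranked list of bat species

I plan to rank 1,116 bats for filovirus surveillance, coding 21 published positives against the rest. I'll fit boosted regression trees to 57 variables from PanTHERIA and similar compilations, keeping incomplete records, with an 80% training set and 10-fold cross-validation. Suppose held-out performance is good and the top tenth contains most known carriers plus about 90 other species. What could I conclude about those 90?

Boosted regression trees add together many small decision rules, scoring each species by how closely its traits match those that distinguish the known positives. Good held-out performance means that this profile also picks out positives the model did not train on.

You might wonder whether gaps in the trait records dictate the order. The trees can use incomplete records, and many bat traits carry overlapping information, so a missing forearm length, for example, is partly covered by body mass. Substantial reordering from modest gaps would require the score to rest on a few variables with no such substitutes, which is unlikely with 57 predictors, many of them correlated. Individual ranks may shift, especially near the cutoff or for barely described species, but the broad leading group should be considerably steadier.

You could therefore conclude that those 90 species resemble the bats already found positive and are reasonable priorities for filovirus surveillance. They have not been shown to be carriers, and because a zero means only that no positive has been published, they are not necessarily model errors either. Their scores express relative priority given the sampling done so far, and should not be read as probabilities of infection. Treat them as a shortlist for antibody and PCR surveys, beginning with those that have had little testing and whose ranges overlap known carriers or outbreak areas.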